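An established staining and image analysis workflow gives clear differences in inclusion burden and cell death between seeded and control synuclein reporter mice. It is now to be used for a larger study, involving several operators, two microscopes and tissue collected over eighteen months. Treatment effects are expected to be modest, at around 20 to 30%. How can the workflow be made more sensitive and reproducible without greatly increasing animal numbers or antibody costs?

The biggest gain will come from stopping operator, microscope and collection date from lining up with treatment. Run the study in balanced blocks, with every group represented in each surgery day, staining run and imaging session, and include block in the analysis.

First, use existing tissue to see where the variance lies, by having each operator process adjacent sections from about six brains and image them on both microscopes. Then tighten these steps:

- Standardise seeding, which is often the largest source of scatter. Use one fibril lot in single-use aliquots at -80°C, check fragment size after sonication, and randomise within sex and litter.
- Fix for a set time, such as 24 hours, store sections in cryoprotectant at -20°C, and stain in a few large batches. Reserve single antibody lots and titrate them, which often saves money.
- Include sections from the same reference brains in every run, with acceptance limits agreed beforehand.
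- Sample more of each animal, typically six to eight evenly spaced sections with a random start, tiling the whole region. Extra series can be scored on the reporter alone once validated against pS129 and an amyloid dye.
- Match pixel size and optical sectioning, and check illumination monthly. Ideally, assign each readout to one microscope, or otherwise keep whole blocks on one.
- With a synuclein-GFP reporter, define inclusions on GFP and record pS129 afterwards. A few can lack pS129, often in dying cells, so requiring both may undercount death. Existing images will show whether this affects your line.
- Freeze the analysis pipeline after validating it against blinded manual counts, including faint inclusions and dying cells.

Choose one primary endpoint, such as the fraction of neurons with inclusions, and report neuron numbers alongside it, because cell loss can masquerade as reduced burden. Keep the time from seeding to harvest constant and score death by cell type, since long-lived astrocytes with inclusions can accumulate and dilute a neuronal effect. Treat the animal as the unit, and set exclusions for missed injections before unblinding.

Finally, check the power. Detecting a 25% reduction at 80% power takes about 11 animals per group with a 20% coefficient of variation, but about 24 with 30%. If variation stays high, drop secondary arms and shrink the unseeded group, putting those animals into the main comparison.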